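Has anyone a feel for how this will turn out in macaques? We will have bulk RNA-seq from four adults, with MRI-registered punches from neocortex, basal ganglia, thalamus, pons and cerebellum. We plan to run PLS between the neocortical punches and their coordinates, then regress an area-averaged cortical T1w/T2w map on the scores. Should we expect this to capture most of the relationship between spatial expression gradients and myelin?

**Best answer:** I wouldn't assume so. You would be defining spatial axes inside one relatively homogeneous part of a larger organ. If the axes extend past that part, much of the information about them may lie across its borders, and a fit that never sees those differences can settle on less useful directions.

In adult humans, gradients fitted within cortex explain cortical myelination less well than those fitted across the brain, probably for that reason. Your deep and hindbrain punches could supply the corresponding contrasts. I therefore suspect that your plan will give too low an R², making macaque myelin seem weakly related to expression. It is only a suspicion, because the human evidence is one atlas and may partly reflect sample size.

To find out, fit PLS on punches from the whole brain and restrict to neocortex only when mapping the scores. Correct for animal across all structures together, as separate normalization would remove the very differences you want. Use standardized (|x|, y, z), let cross-validation choose the component count, and hold out whole animals too.

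Run your planned version alongside, with identical areas, and bootstrap the R² difference. If the benefit carries over, the whole-brain scores should explain more of the T1w/T2w map. Repeating that fit on a subsample as small as your neocortical set should help separate anatomical breadth from sheer numbers.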